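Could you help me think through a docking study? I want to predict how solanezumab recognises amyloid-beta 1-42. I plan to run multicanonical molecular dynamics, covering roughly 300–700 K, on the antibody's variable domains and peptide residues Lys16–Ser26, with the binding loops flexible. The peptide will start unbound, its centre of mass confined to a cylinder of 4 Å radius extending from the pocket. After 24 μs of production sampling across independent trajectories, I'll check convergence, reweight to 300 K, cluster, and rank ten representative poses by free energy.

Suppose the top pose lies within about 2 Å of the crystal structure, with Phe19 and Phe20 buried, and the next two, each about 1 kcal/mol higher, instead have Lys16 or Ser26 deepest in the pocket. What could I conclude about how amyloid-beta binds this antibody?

Let's imagine we report three binding modes, everything converges, and two prove wrong. Which step could our checks have missed? Convergence and reweighting only validate sampling of the molecule we built, so we work back to cutting the peptide.

Lys16 and Ser26 are exactly our cut ends. A fragment can poke either into a pocket cheaply, but full-length amyloid-beta has fifteen more residues before Lys16 and sixteen after Ser26. Those must exit the pocket, which may require a tight turn or clash with the antibody. Capping removes artificial charges but doesn't restore that bulk.

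Would this matter? At 300 K, 1 kcal/mol gives each alternative about a fifth of the top pose's population. Another 2 kcal/mol would push that below 1%, and accommodating a continuing chain could easily cost more. Lysine's long side chain might reach in while its backbone stays outside, so we should inspect the exits.

We can conclude that the simulation recovers the crystallographic Phe19/Phe20 anchoring as the fragment's preferred mode. The other two poses are probably truncation artefacts, so we shouldn't present them as alternative modes or binding intermediates of amyloid-beta 1-42. To test them, we extend both ends by several residues, check for clashes and resample.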